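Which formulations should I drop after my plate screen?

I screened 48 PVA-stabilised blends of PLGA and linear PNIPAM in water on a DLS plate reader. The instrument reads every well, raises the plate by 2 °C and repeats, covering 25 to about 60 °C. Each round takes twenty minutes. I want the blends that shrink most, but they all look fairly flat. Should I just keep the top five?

Two degrees every twenty minutes is only 0.1 °C/min, and your PNIPAM is uncrosslinked. Its hot size depends on the speed at which it passes through the transition. A blend that would lose about half its diameter on sudden heating can look almost flat at your pace, and longer holds in water are unlikely to help.

Rescreen before dropping anything. Read a few wells at 25 °C, take them directly to 60 °C at about 10 °C/min or faster, and read again after roughly 30 seconds. Check the real rate with a probe in a spare well. If the plate heats too sluggishly, use a cuvette instrument with a preheated holder. Keep concentration fixed, and confirm recovery at 25 °C over three to five cycles.

Rank by 100 × (1 − hot diameter/cold diameter), stating the rate, distribution weighting, medium and time since heating. Blends low in PVA may still barely respond. Reserve stepped scans for locating transitions. If you move to PBS, read promptly, because later wells have longer to aggregate.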